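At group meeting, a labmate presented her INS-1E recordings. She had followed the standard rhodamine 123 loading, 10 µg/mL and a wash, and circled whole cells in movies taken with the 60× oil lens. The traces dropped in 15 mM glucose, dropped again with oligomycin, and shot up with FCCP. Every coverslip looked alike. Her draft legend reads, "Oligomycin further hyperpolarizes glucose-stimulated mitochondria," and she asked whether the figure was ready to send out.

The legend is not yet supported, although her saved movies can probably settle the matter. Her reading assumes that quenched mitochondria give off constant light, leaving cytosolic dye as the only variable. In insulinoma cells, oligomycin can make the mitochondria themselves dimmer, perhaps by changing their structure. They supply ten or more times as much light as the cytosol, so losing a few percent of it could account for her entire second drop.

The agreement among coverslips offers no protection, because the dimming is reproducible too. FCCP gives its usual rise either way, and no normalization will remove the error.

I recommended the following reanalysis.

1. Run a spatial high-pass filter on every frame, adjusting the cutoff until mitochondria remain and the diffuse glow disappears.
2. Collapse the filtered movie into a maximum projection, which reveals everywhere mitochondria have been.
3. Draw a region inside each nucleus that is clear in this projection. This step deserves the most care, because one bright mitochondrion wandering in would contaminate the faint signal.
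4. Transfer the regions to the unfiltered movie, subtract background, and divide by the pre-glucose mean. Nuclear dye stands in for cytosolic dye, so FCCP should push this trace upward.
5. Display it with the filtered mitochondrial trace and her original trace.

If the nuclei darken after oligomycin, she has semiquantitative evidence for her claim. If they hold steady while the other two traces fall, the legend should say that no further hyperpolarization was detected. That would suggest that glucose had already brought the potential close to its limit, which is compatible with ongoing ATP synthesis.

For independent confirmation, she should use nonquenching TMRM with a plasma membrane potential indicator and full calibration, since that assay is unaffected by this dimming.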